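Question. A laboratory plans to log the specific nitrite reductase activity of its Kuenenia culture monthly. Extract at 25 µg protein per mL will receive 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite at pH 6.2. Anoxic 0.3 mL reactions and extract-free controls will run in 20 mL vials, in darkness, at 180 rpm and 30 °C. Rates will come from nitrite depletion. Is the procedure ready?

Model answer. Further reduction of NO might seem to threaten the measurement, but following nitrite avoids that problem.

The procedure does, however, include an aid to gas exchange without evidence that one is needed. Where diffusion already keeps pace with production, such an aid adds little except another influence on the sample.

NO should leave these shallow, slow reactions readily. Furthermore, the scant evidence available shows shaking reducing Kuenenia activity, through an unidentified cause. The log would risk understating the culture's activity every month, and agreement between replicates would not reveal it.

The procedure is ready once "180 rpm" is replaced by "without shaking". The 20 mL vials should remain, because ample headspace improves activity. Samples should be taken from the standing reactions over two to four hours, and the linear rate corrected for the controls. Anyone wishing to restore agitation should first show a gain over static replicates, with blanks for both.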